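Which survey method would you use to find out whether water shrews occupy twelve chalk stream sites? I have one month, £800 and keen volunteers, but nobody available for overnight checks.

I'd use baited tubes and identify the droppings. Shrews come and go freely, so nothing needs checking overnight.

1. Cut 120 pieces of 4 cm plastic waste pipe, each 20 cm long, and cover one end with muslin and an elastic band.
2. Bait each with 20 to 30 casters (fly pupae from angling shops), frozen first so they don't hatch.
3. Peg ten per site about 10 m apart, in vegetation within 2 m of the water but above likely rises. Number them and mark their positions.
4. Collect after two weeks, bagging each separately, and dry the droppings. Rebait straight away for a second round of about ten days.
5. Crumble the droppings under a microscope at 10 to 40 times magnification. Remains of aquatic prey, such as freshwater shrimps, water slaters and caddis larvae, indicate water shrew.

Allow roughly £250 for materials, leaving the rest for travel and expert checks. Take a kick sample for reference, because woodlouse fragments can resemble slaters. Report negative sites as "not detected", since water shrews also eat land prey.

DNA testing is better for doubtful droppings, so freeze a few untouched and get a quote. Close-focus cameras in baited boxes are a good alternative if you can borrow them and nobody can do the microscopy.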